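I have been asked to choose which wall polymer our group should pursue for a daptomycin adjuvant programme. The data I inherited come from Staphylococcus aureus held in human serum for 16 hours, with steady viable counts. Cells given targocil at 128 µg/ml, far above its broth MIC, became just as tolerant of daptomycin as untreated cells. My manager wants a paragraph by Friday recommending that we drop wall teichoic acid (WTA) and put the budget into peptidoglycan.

That dose was justified in broth, but these cells sat in serum without dividing. There, targocil's export block can leave D-alanylated WTA elevated, so unchanged tolerance cannot justify dropping WTA. I will repeat with the first-step (TarO) inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), separately. Evidence that they prevent the rise is limited, so I will measure polymer by alcian blue native gels and D-alanine enzymatically, from equal cell numbers. My recommendation waits until (inhibitor − broth)/(serum − broth) is near zero for both readouts under both drugs.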